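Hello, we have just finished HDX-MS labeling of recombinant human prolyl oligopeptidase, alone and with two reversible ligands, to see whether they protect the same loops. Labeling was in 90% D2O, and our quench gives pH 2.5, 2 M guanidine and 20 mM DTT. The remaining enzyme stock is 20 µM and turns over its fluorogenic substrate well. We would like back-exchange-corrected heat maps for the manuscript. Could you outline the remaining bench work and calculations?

You will need two fully deuterated controls. Although this enzyme favors short peptides, it can cleave itself in 6 M guanidine, so a standard control may lose peptides containing proline or alanine.

First, incubate folded stock with a tight-binding active-site inhibitor for 30 minutes at 25 °C. Start at 260 µM, a 13-fold excess, and confirm inhibition with your fluorogenic assay. Alongside it, incubate stock with the solvent alone, since a covalent inhibitor can make the catalytic peptide vanish from its normal mass.

Next, bring both to 6 M deuterated guanidine with reductant, at 90% deuterium. After about three hours at 25 °C, apply your existing quench and digestion.

Plot 100 × (m − m0)/(mFD − m0), where m is the labeled centroid, m0 the undeuterated one and mFD the control's. Use the inhibited control for vulnerable peptides and the solvent control for the catalytic peptide. Show anything lacking a usable control as uncorrected uptake.

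Neither the extent of loss nor the necessary dose is established, so check both controls' intensities against your undeuterated map.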